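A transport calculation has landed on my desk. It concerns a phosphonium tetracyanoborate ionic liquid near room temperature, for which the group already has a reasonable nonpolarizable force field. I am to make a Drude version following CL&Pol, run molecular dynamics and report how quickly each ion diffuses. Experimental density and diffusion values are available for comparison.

I cannot assume that the existing charges will survive the conversion. CHELPG values on this anion can promote aggregation in a polarizable liquid, making diffusion about four to seven times too low. Atomic dipole moment corrected Hirshfeld (ADCH) charges are the better starting point.

The order of work is to export the optimized anion's wavefunction, obtain ADCH charges with Multiwfn, average equivalent sites and enforce q_B + 4q_C + 4q_N = −1 without scaling. I then update the topology and add Drudes, preserving each atom's total.

Those charges succeed only with Lennard-Jones well-depth scaling limited to cation–anion pairs, so I must read the generated coefficients. Including like-ion pairs would thin the liquid and overshoot diffusion by a factor of ten to twenty.

I will accept the model once density and diffusion both agree with experiment and the anion–anion radial distribution function shows no new crowding. With only two such liquids behind this choice, and no proven mechanism, I should not treat ADCH as better for every anion.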